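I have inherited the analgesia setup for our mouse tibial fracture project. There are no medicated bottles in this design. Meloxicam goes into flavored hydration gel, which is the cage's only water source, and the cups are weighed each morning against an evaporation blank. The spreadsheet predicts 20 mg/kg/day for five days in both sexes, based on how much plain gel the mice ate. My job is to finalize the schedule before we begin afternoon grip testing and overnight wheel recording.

The spreadsheet tells me how much goes in, but I also need to know when. Mice take most of their food and water in the dark, and I have no reason to think gel changes that. Ordinary gel is not a sustained-release formulation either.

With a half-life near 2.3 hours, the fraction of meloxicam left after intake stops is 0.5^(hours ÷ 2.3). That gives about a sixth at six hours and a thirtieth at twelve. By afternoon, I should expect levels below the estimated therapeutic range of 390–911 ng/mL. That range is borrowed from dogs and cats, and tissue effects may linger, so I cannot be certain the mice would hurt. I certainly cannot promise that they would be covered.

Could I load the gel more heavily? No, because five days at the planned dose can already inflame the stomach and intestine and make mice seriously ill, females especially. A lower dose might be safer but would deepen the trough. Offering cups early would not help, since so little drug carries over.

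So the regimen has to change, and I will take these steps to our veterinarian.

1. I will propose carprofen, which has better support in water, though I must confirm that it works in gel and for fracture pain.
2. I will request separate cover for surgery and early recovery. Meloxicam at 5 mg/kg subcutaneously buys only about six hours. Twice-daily injections leave gaps, and frequent ones risk toxicity.
3. I will pilot the replacement in both sexes, drawing plasma as the dark and light phases end on days one and five.
4. I will weigh the mice daily and submit several stomach and small-intestine sections, because lesions are patchy. Normal nests and grimace scores would not establish safety.
5. I will test treated mice without fractures. Otherwise, I could mistake drug-related weak grip or reduced running for bone pain.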